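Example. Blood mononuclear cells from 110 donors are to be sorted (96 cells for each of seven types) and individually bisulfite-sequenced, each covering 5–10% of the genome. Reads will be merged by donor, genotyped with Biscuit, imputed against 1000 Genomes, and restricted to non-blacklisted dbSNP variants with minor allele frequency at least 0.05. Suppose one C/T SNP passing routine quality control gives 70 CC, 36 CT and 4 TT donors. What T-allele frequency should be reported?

The detail that stands out is that this is a C/T SNP. Bisulfite converts unmethylated C so that it reads as T, which could make a CC donor look like a carrier and inflate the T-allele frequency.

For that to happen, the caller would have to mistake conversion for genotype or lack the reads to distinguish them. The opposite strand resolves the ambiguity: it carries G across from a true C and A across from a true T, and bisulfite alters neither. Biscuit is designed to use this information. Depth is also adequate. Each donor contributes 7 × 96 = 672 cells, and at 5–10% coverage each, merging gives roughly 35–65 reads at a typical site before losses. About half come from the informative strand, which is ample for calling a common variant, with imputation adding support.

The counts are consistent with sound calls. There are 220 alleles among 110 donors, and the number of T alleles is 36 + (2 × 4) = 44, giving 44/220 = 0.20. At that frequency, Hardy–Weinberg proportions predict 70.4 CC, 35.2 CT and 4.4 TT donors, almost exactly what was found, with no excess of heterozygotes to suggest conversion errors.

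The T-allele frequency should be reported as **0.20, or 20%**, with no correction for bisulfite conversion.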